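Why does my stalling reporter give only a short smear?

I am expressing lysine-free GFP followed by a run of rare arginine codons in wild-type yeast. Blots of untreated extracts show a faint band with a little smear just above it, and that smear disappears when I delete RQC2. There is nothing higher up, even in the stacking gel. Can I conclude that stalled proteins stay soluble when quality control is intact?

Best answer: No. Your smear indicates CAT tails, the alanine-threonine extensions added by Rqc2, but tailing does not guarantee detectable aggregation. GFP is a poor carrier once stripped of lysines because little accumulates, possibly owing to misfolding.

Switch to the Protein A ZZ domain, which tolerates the substitutions.

1. Encode HA-tagged ZZ with preferred arginine codons replacing all lysines, leaving none in the tag or linkers.
2. Append a hammerhead ribozyme and in-frame GFP with no stop between them. Cleavage stalls ribosomes without a lysine-encoding poly(A) tail.
3. Make a lysine-containing twin, plus versions of both that stop before the ribozyme. If the lysine-free stop control is much weaker than its partner, distrust the carrier.
4. Spin lysates for five minutes at about 1,000 g, since 16,000 g pellets aggregates. Boil in SDS and transfer the entire gel.

Look for a second, much slower smear that also needs RQC2. A sharp full-length fusion band does not count. Nobody has established how much the carrier and ribozyme each contribute, so pilot any departure from this pairing.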